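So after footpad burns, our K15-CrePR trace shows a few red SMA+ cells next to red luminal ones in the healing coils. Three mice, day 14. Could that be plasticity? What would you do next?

It could be, but my first bet is that those myoepithelial cells were labeled at induction, especially if you dosed adults. K15-CrePR appears to lose its luminal restriction as the glands mature, and a red neighbor doesn't establish shared ancestry. Next most likely is overlap between closely apposed cells, followed by new recombination if RU486 was still present when injury altered K15 expression.

Start with the tissue you have. Take sequential confocal stacks with SMA in far-red, and check that red cytoplasm and SMA belong to the same nucleated cell. Stain adjacent sections for p63 and K8, since wound myofibroblasts are also SMA+. Then count red myoepithelial cells in unburned paws, if you kept them, scoring enough cells to catch rare events. A similar frequency there points to baseline labeling.

If they're enriched after burning, repeat with RU486 daily on postnatal days 5 to 9, piloting a pup dose, and burn in adulthood. Early induction may not be luminal-only in every lab, so check paws at day 22 first. Allow a washout of at least three to four weeks and about five mice per time point. Collect before injury and at days 3, 7, 14 and 28, including contralateral paws and burned vehicle controls. Give EdU during the first week, because expansion of rare prelabeled myoepithelial cells could also explain enrichment. Score blind and treat each mouse as one replicate.

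I'd call it plasticity if a clean baseline gives way to red p63+ SMA+ cells after injury, ideally through K8+ p63+ intermediates, and the result repeats with K8-CreER or K18-CreER. If your baseline is mixed even with early induction, switch drivers first.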